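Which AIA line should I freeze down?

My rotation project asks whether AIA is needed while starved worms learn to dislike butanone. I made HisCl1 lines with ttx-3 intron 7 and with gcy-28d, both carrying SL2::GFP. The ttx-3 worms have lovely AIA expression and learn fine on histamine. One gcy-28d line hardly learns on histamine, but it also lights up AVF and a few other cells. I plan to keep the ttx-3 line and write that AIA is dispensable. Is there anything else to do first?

Freeze both, and make the gcy-28d line your main tool. Normal learning in the ttx-3 line cannot rule AIA out, because other neurons may stand in for it or the silencing may be incomplete. The informative experiment is to take HisCl1 away from AIA in the line that fails to learn and see whether it learns again.

1. Score how often each neuron is labeled in your own line, as gcy-28d patterns vary a lot between transgenes. You want dependable AIA expression along with the extra cells.

2. Establish the defect. Condition food-deprived worms for 90 minutes in buffer with or without 1 mM butanone, each with or without 10 mM histamine. Wash three times, assay on plates lacking histamine, and test the odor-by-histamine interaction by two-way ANOVA. Learning without histamine and attraction after histamine alone must both be normal.

3. Now do the decisive part. Inject sense and antisense HisCl1 plasmids at equal concentrations, driven by the long ins-1 promoter, and repeat the assay. If learning comes back on histamine, the spared cell is implicated. Use unc-4 to put the same question to AVF.

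4. Double-stranded RNA can travel, so aim the same promoters at GFP and verify that only the intended cells lose fluorescence. Dim cells are difficult to assess, and ins-1 may also affect ASI.

5. Run restricted drivers alongside, singly and combined. Set aside any combination that learns poorly without histamine. Rescue in step 3 with no defect here suggests redundancy, though weaker silencing remains possible.

6. Cross-check with gcy-28d::unc-103(gf), scoring its expression too. This silences chronically, so it cannot tell you when activity matters, and unseen expression elsewhere could contribute.

If you get rescue, write that aversive butanone learning depends on a circuit that includes AIA. Its partners are unknown, and the conclusion should not be extended to other odors or appetitive learning.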